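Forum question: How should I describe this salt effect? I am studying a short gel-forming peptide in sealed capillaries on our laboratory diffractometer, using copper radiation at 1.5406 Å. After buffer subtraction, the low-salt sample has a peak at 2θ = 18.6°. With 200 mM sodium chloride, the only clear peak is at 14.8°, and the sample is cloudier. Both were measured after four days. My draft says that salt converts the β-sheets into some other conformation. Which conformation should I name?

Best answer: Don't name one yet, because both samples could be β-sheet fibrils. Whether a reflection appears depends on the entire lattice. Obliquely packed strands can stay 4.8 Å apart without giving a peak at that spacing, on a laboratory instrument or at a synchrotron.

1. Convert the angles using q = 4π sin θ/λ and d = 2π/q. You have about 4.8 Å at low salt and 6.0 Å at high salt, which indicates a packing change. The latter could be the distance between stacked sheets, even though the familiar range is 8–12 Å.

2. Record amide I infrared spectra, which matter most here. Remove trifluoroacetate and work in D₂O, matching the capillaries in concentration, acidity, salt and counterion. Use four-day-old samples, since assemblies can reorganize over days. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹.

3. Look for fibrils by cryo-electron microscopy and small-angle scattering. If salt had prevented assembly, you would expect no fibrils, very weak scattering and no β-sheet band.

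4. Fit the small-angle curves with an elliptical cylinder model and compare the areas πab, where a and b are the semiaxes. A larger cross-section, bundling, phase separation or a sharp peak at a spacing of a few nanometers would support altered packing.

5. If spectra and images confirm β-sheet fibrils, report differently packed β-sheets, with stacking as a tentative assignment. If the infrared β-sheet band is absent, consider other conformations, since a 6 Å peak alone proves no particular structure.

Until then, write: "Salt changes the packing. The 6.0 Å peak may reflect sheet stacking, and the pattern does not exclude β-sheets."

Fibrils lacking the strand reflection are well supported, but in few peptide families. Oblique packing and the stacking assignment rest on analogy, and testing them would take diffraction from aligned fibrils.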